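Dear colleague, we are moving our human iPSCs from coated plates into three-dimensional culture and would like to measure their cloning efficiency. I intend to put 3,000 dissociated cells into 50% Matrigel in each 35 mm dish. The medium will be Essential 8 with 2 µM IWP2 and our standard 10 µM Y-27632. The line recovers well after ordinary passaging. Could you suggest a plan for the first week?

I would add 1% (w/v) human or bovine serum albumin to that medium from the moment you resuspend the cells. Good recovery on plates is a poor guide here. Sparse embedded cells die despite Y-27632, so your present plan would probably make the line look worse than it is. Essential 8 supplies no albumin, and providing it with the inhibitor should give about the survival of 10% CloneR.

On day 0, dissolve 100 mg albumin per 10 mL medium, filter it, and add your two inhibitors. Combine the suspension with an equal volume of Matrigel, let it solidify for 30–60 minutes at 37°C, and cover with 3 mL of the same medium.

On day 1, drop the albumin but carry on with IWP2 and, for now, Y-27632.

On day 5, divide the colony count by 3,000 and multiply by 100.

The benefit has not been consistent across labs, so make this first week a test. Give three dishes each to Y-27632, albumin, the two combined and CloneR, all with IWP2.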